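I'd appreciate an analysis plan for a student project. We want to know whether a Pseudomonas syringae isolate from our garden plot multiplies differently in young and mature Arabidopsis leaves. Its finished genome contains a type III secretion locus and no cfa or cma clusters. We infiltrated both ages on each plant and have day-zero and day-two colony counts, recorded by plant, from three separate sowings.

Go ahead with an ordinary paired comparison of your counts. An additional coronatine-deficient strain is useful when judging basal resistance with a producer such as DC3000, which can obscure age differences, probably by suppressing salicylic acid defenses. Your isolate lacks the clusters needed to make coronatine, so that control has no role here.

Confirm similar starting loads, then calculate young minus mature log₁₀ CFU/cm² for each plant on day two. Report the mean and confidence interval, allowing for sowing, as this isolate's growth difference. Leaf-age findings differ between labs, so check consistency across your sowings.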